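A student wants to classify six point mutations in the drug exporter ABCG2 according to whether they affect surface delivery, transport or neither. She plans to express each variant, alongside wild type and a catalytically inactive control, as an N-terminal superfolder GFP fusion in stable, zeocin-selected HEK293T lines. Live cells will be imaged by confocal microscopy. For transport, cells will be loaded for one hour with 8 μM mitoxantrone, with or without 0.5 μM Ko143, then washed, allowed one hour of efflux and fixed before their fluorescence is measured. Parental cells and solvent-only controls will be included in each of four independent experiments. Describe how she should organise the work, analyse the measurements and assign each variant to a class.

The straightforward approach is to let GFP report location and Ko143-sensitive mitoxantrone efflux report transport. She should run all lines together, with fixed instrument settings, and score images blind for GFP at the cell outline relative to the interior, ideally using a membrane stain.

For transport, she should measure far-red fluorescence, for example by flow cytometry, comparing transfected lines within a matched GFP range. After subtracting solvent-only background, she can calculate efflux as (signal with Ko143 minus signal without) divided by signal with Ko143. Parental and inactive lines should give values near zero. Variants are compared with wild type by ANOVA with Dunnett's test, blocked by experiment, with n = 4.

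Could the bulky tag create the defects? ABCG2's cytoplasmic N-terminus generally tolerates GFP, and wild type carries the same fusion. Any general impairment would therefore appear in that reference too, and its surface fluorescence and efflux directly check that the construct works. Differences from tagged wild type can reasonably be assigned to the mutations.

The classification therefore holds. Variants retained inside the cell, with little surface signal, are delivery defective, and their poor efflux does not establish a separate pumping fault. Those reaching the surface normally but exporting less mitoxantrone are transport defective. Those matching wild type in both assays affect neither, for this substrate. Partial delivery with disproportionately poor efflux indicates both defects.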